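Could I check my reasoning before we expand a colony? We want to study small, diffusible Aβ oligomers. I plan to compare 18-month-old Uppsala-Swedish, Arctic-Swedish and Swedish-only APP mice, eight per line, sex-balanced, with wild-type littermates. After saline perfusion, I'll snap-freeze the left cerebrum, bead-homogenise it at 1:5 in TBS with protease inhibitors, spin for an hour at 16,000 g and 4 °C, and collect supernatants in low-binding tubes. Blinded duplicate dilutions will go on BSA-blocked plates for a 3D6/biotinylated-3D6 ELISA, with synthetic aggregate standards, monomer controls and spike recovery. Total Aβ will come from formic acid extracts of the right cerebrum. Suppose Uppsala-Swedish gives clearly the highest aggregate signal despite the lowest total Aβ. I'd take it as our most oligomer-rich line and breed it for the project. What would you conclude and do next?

Before choosing a line, let's follow what could reach the well and produce a signal. Using 3D6 for both capture and detection requires at least two accessible Aβ N-termini on one particle. That largely excludes monomers, as your controls will check, but it accepts small oligomers, protofibrils and fibril fragments alike.

Could the mutations distort recognition? The Arctic substitution and Uppsala deletion lie in the middle of Aβ, away from the 3D6 epitope, so direct epitope loss is unlikely. N-terminal truncation could hide some material, but would tend to lower the signal. Dilutions and spike recovery address matrix interference, while perfusion and wild-type littermates address background.

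The preparation is harder to defend. We are bead-homogenising old, plaque-bearing brains, which can break deposits into short fibrils. An hour at 16,000 g removes coarse material but can leave those fragments suspended, each carrying many antibody-binding sites. Our supposedly soluble fraction could therefore contain material that was fixed in plaques during life.

That error need not be equal across lines. Uppsala Aβ forms fibrils very readily, and its small, diffuse deposits may disperse more easily than compact cores. It could then give the strongest supernatant signal despite having the least total Aβ. The formic acid result cannot distinguish this from a real abundance of oligomers, and neither can synthetic standards.

I would conclude only that Uppsala-Swedish yields the most 3D6-reactive aggregate signal under this extraction. I'm confident that the assay cannot establish particle size, and I think the risk of breeding for fibril fragments is substantial, although the line could still prove suitable. We should hold the expansion for one check, taking supernatants from all three lines through an hour at 100,000 g or more, then size-exclusion chromatography, and assaying the pellets and fractions. If Uppsala-Swedish still leads in the small-oligomer fractions, we have reasonable grounds to breed it. If its advantage disappears into the pellet or void volume, we should choose by the small-oligomer ranking instead.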